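A uridine uptake assay is meant to show how much a transporter carries into cells, but mass spectrometry counts only what remains inside. Blocking the cells' other nucleoside transporters more completely can raise the control reading proportionally more than the test reading, possibly by trapping uridine, including the cells' own. Any measurement of contents can move when only the exit has changed.

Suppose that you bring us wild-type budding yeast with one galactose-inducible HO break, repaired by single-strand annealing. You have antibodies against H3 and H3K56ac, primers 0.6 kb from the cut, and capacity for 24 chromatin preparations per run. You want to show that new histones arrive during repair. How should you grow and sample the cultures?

Your ChIP also counts what remains. Histone deposition corresponds to uridine entry, and deacetylation to its escape. With that exit open, you will underestimate deposition, and could report that none occurred.

In this system, sirtuins appear to remove H3K56ac so quickly that its ratio to H3 stays roughly flat, even with the checkpoint active. Blocking the exit can spoil the uridine assay, but here it is what reveals the signal, provided that you watch the background.

We recommend dividing your preparations between an untreated culture and one with 25 mM nicotinamide, a sirtuin inhibitor, added before reassembly and kept throughout. Measure cutting and repair in both. Take a sample before cutting, and cluster the rest around the appearance of repair product, since even the treated signal fades. Divide H3K56ac IP/input by H3 IP/input from the same chromatin. Because nicotinamide can affect acetylation globally, plot an uncut locus separately, and look for a brief rise confined to the treated break.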